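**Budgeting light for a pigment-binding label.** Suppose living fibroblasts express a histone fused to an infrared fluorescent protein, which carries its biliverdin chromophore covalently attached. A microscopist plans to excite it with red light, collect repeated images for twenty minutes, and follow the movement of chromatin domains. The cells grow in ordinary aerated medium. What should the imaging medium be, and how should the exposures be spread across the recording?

Keep the ordinary medium and treat bleaching as permanent. Choose the lowest excitation that shows the domains clearly, take only the frames needed to follow them, and allow for fading when comparing early and late images.

A different strategy suits another protein that binds a bile pigment. UnaG holds bilirubin noncovalently, goes dark mainly when that ligand is photo-oxidized, and recovers by binding a replacement. For UnaG localization imaging, aerated medium costs photons, and glucose oxidase, catalase and bilirubin should normally be supplied together, even to live cells. Scavenging prolongs the bright state while fresh ligand sustains the blinking.

The deciding fact here is the covalent attachment. A damaged chromophore is not free to leave and be replaced, and such ligand-driven switching was absent when sought in a protein of this kind. The UnaG recipe therefore offers no renewable signal, and its record of protecting Cos7 cells under blue light says little about red-lit fibroblasts.

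Check cell health against an unilluminated dish as usual, and proceed in aerated medium with a fixed light budget.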